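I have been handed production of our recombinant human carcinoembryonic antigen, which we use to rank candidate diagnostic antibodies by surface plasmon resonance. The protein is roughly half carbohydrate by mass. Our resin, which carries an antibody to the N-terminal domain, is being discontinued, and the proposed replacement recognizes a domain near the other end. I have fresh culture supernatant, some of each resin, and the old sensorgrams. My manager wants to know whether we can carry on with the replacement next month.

Above all, I need to divide a single supernatant between the resins and compare the products at every epitope cluster, including those neither resin touches. A third portion will go through a less selective route, such as capture by a peptide tag if our construct has one. All three will get the same size exclusion.

A clean gel and a folding check would not settle this. Our antigen is a mixture of glycoforms, and an antibody that prefers some of them brings along whatever sugars those molecules carry elsewhere. Two properly folded lots could therefore rank our candidates differently. With HIV-1 Env, purification through the apex can reduce binding at the distant CD4 site. That evidence is narrow and gives me no direction or size for my protein, so I must measure both.

Before loading, I will check the old records for poor recovery or low binding stoichiometry. Either would hint that our familiar material is itself a selected subset. If both resins recover nearly everything, I expect little change.

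On the sensor, I will capture equal amounts of each product. I will not normalize to a middle-domain antibody, since its epitope could have shifted too. I will read binding level and dissociation separately, because an unchanged off-rate can conceal a smaller reactive population. Then I will titrate Fabs and calculate Fabs per antigen as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass), counting carbohydrate in the antigen mass.

Where products differ, I will request site-specific glycan mass spectrometry, since a pooled profile can hide opposing changes at individual sites. A match would support a glycan explanation without proving it.

I will accept the replacement if it preserves the epitopes our candidates target. If we need wider coverage than it gives, I will propose the less selective route or a blend.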